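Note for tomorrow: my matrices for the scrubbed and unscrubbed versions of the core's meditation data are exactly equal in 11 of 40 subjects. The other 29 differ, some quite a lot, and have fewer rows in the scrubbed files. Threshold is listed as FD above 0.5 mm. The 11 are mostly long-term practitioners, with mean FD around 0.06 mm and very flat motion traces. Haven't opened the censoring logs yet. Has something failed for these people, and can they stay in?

Almost certainly nothing has failed, and the 11 can stay in. With mean FD around 0.06 mm and flat traces, they very likely never crossed 0.5 mm. Scrubbing then has nothing to remove, so the same frames go in and exactly the same matrix comes out. The other 29 losing rows and changing shows that the step ran.

Tomorrow I'll take a few minutes to confirm it:

1. I'll check maximum FD for each of the 11, since a low mean can hide a single spike. It should be at or below 0.5 mm.
2. I'll open the censoring logs and expect zero flagged frames, with equal row counts in both versions of the time series.

If both hold, that settles it. Only if someone has a frame above threshold that wasn't removed do I need to ask the core to check and rerun that person. I'll use the scrubbed versions for all 40, subject to the usual exclusion rules, and note in the methods that 11 needed no censoring.

What deserves more attention is that the stillest people are mostly long-term practitioners. That's plausible, but it means motion is tied to group, and residual motion could pass for a meditation effect. I'll compare mean FD and retained frames between groups, include mean FD as a covariate, and see whether the main result holds in a motion-matched subset. Repeating it at a stricter threshold, around 0.2 mm, would be a useful sensitivity check if enough data survive.

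Any exclusions are more likely to come from the 29, particularly those whose matrices changed a lot. I'll fix a minimum of about five minutes of retained data before looking at group differences, unless the protocol already sets one. If the groups end up with very different amounts of data, I'll also rerun with everyone trimmed to the same number of frames. Then I can get on with the group analysis.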